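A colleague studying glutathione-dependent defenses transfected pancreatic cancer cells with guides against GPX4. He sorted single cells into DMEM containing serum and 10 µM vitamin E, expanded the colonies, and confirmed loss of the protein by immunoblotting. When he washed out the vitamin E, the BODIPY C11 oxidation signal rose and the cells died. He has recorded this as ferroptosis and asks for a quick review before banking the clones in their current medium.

His approach is sound, and he can bank the clones. Vitamin E would be a poor choice if he had deleted GCLC. Pancreatic cancer cells that cannot make glutathione die mainly by apoptosis, apparently with GPX4 still working, and their clones are recovered with fresh 3 mM reduced glutathione and 100 µM β-mercaptoethanol.

Here the deleted gene is GPX4 itself. Glutathione synthesis is intact, and what the cells lack is the enzyme that removes lipid peroxides. Vitamin E interrupts lipid peroxidation, so it addresses the real cause of death. Extra glutathione would not replace the missing enzyme. Rising probe oxidation followed by death after washout fits the usual reading of ferroptosis.

He should keep 10 µM vitamin E present during expansion, thawing and routine passage, and complete the record by sequencing each edited locus. Rescue results in this field are not uniform across labs, so he should also check one thawed vial per clone, measuring viability and lipid oxidation with and without vitamin E. No change of medium is needed.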